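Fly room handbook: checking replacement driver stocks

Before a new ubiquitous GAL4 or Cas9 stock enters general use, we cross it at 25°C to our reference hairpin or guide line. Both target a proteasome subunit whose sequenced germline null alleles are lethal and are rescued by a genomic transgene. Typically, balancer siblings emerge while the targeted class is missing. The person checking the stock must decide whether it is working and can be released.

1. Read the lethality as expected gene loss. Agreement between RNAi and somatic CRISPR can reflect separate artifacts when a gene has no characterized null, but rescued nulls already establish this requirement.
2. Cross the new stock to wild type as well, to check that it is not lethal by itself.
3. Invert vials before eclosion and count both classes, so that weak survivors are not lost in the food.
4. Release the stock if only the targeted class is missing. No new mutants are needed, because you are only checking activity.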